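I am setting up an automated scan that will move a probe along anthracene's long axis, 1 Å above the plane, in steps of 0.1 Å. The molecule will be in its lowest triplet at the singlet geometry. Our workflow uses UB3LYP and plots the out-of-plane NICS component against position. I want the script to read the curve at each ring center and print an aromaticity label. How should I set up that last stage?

Have the script compare two curves, one from UB3LYP and one from UHF. At the ring centers your scan is simply NICS(1)zz, and finer sampling cannot remove its dependence on the method. For this triplet, UB3LYP makes the outer rings weakly antiaromatic, full π-space CASSCF makes them nonaromatic, and UHF makes them weakly aromatic. The disagreement does not identify the correct answer, and an ⟨S²⟩ near 2 does not prevent it.

1. Run both scans with gauge-including atomic orbitals and identical coordinates, basis and probes.
2. Print both values at each center. Assign a label only when they clearly share a sign.
3. Print "method-dependent" when the signs differ or either value is near zero, and list isotropic NICS(1) there as supporting information.
4. If affordable, follow up flagged rings with triplet-optimized CASSCF(14,14) as a third opinion. It is feasible in Dalton with 6-311G(d). Match geometry and basis throughout, and take only the orbital shielding contribution.

Build in that rule, expecting an antiaromatic central ring and two flagged outer rings.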